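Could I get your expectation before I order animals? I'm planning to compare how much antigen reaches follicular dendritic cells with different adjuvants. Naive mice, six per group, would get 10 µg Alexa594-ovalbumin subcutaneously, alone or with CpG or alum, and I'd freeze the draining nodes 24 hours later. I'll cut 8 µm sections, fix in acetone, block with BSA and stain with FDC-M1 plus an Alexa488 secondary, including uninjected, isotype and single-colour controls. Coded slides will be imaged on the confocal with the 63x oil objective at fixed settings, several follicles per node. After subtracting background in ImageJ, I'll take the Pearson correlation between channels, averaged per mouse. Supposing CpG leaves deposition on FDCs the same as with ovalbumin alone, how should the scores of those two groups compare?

Pearson's coefficient measures how closely the two signals vary together across pixels, so a simple change in brightness shouldn't move it much. What I'd wonder about is CpG bringing in ovalbumin-laden conventional dendritic cells, whose cargo might be scored as sitting on FDCs. For that to matter, plenty of them would have to lie within the FDC network, and their signal would have to share pixels with FDC-M1.

Neither is likely here. Those cells go mainly to the T zone and interfollicular areas, while you're imaging follicles. Your 63x confocal also gives an optical slice of roughly a micron or less, so a cell above or below an FDC process will mostly be resolved from it. An occasional contact should contribute little once you average several follicles per mouse.

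Naive mice have little antibody to form ovalbumin immune complexes at 24 hours, so the correlations may well be modest in both groups. With deposition unchanged, I'd expect the CpG and ovalbumin-only scores to be about the same, within mouse-to-mouse scatter.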